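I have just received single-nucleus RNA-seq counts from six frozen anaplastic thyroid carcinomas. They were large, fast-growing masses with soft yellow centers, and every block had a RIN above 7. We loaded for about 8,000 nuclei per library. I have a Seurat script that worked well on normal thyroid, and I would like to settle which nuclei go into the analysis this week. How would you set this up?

Raise your script's mitochondrial ceiling to about 50% of total UMIs. Those centers suggest necrosis, and tissue dying inside a patient can yield mitochondria-rich profiles despite intact RNA. The customary 5% limit could delete most of a sample, including much of the cancer.

Then cluster, and check any mitochondria-rich group for lineage markers and inferred copy-number changes. Keep it if counts are adequate, identities are clear and adjacent sections stain for cleaved caspase-3. Drop low-complexity groups lacking a lineage. The ceiling rests on little evidence, so compare results with and without those nuclei.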